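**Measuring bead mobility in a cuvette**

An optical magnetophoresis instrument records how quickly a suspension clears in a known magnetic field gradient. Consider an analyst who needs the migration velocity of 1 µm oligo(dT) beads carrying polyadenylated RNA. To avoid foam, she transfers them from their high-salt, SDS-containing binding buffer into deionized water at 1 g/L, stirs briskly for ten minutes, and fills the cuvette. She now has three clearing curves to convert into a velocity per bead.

A clearing curve describes whatever particles are moving, and here these may be clusters. RNA-loaded beads can agglomerate in water within minutes, even under strong stirring. Expect roughly 3–6 µm, with larger sizes at higher concentrations. Magnetic force grows with the volume of magnetic material, whereas drag grows roughly with diameter, so clusters exaggerate the velocity of a bead.

Charge screening would make water seem the safer medium. Yet loaded beads remain near 1.1 µm in Tris buffer with 0.5 M LiCl and 1% SDS. Linking by RNA and stabilization by SDS are likely explanations, though unproven.

Make the measurement as follows.

1. Suspend the loaded beads in the actual binding buffer.
2. Probe-sonicate, starting with one minute at about 50 kW/m³ for 0.4 L.
3. Measure size immediately and every five minutes while stirring, and confirm single beads by microscopy.
4. Record clearing curves only while size is stable, sonicating again if it drifts.

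The evidence covers only one bead type, so size your own beads in water before interpreting the earlier curves.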